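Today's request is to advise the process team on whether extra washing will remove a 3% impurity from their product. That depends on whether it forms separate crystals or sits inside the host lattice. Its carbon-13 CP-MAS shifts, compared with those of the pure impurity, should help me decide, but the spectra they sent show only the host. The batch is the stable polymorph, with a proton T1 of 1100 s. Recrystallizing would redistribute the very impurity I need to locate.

I can't advise from peaks buried in noise, and sixty scans a day won't uncover them. Dry ball-milling with 1.6 mol% anhydrous CuCl2 (30 Hz, 30 minutes) could drop T1 to roughly a second while keeping the polymorph, giving about thirty times the sensitivity. I'll treat one portion, measure its T1 and recycle at 1.3 times that value. Evidence for this recipe is slim, so I'll check diffraction against untreated powder. Milling might itself move the impurity, so I'll confirm my conclusion by washing a little unmilled material.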